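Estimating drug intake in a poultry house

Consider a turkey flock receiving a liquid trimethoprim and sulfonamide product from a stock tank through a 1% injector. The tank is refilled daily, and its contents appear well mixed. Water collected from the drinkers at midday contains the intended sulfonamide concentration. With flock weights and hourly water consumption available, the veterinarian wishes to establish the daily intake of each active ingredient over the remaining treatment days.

The sulfonamide result cannot establish trimethoprim intake. A 1% injector requires stock at one hundred times drinking strength, and the less soluble component may precipitate. Trimethoprim delivery can fall to a few percent of target while its partner arrives normally, before any sediment is visible.

Each compound must therefore be assayed where the birds drink. Collect water from several drinkers and the tank before refilling and approximately 1, 4, 8 and 12 hours afterwards. Divide each concentration by its target. Persistently low recovery of just one compound reveals selective loss, and comparison with the tank helps locate it. Then calculate separately for each compound, across the day's intervals:

Daily dose (mg/kg) = Σ [drinker concentration (mg/L) × water intake (L/kg)]

An unmeasured ingredient is reported as "not determined", with its nominal dose and a caution in a footnote. No standard correction exists, since evidence is sparse and other formulations or weaker stocks may lose less. The label's ratio becomes acceptable once assays demonstrate that this installation preserves it.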